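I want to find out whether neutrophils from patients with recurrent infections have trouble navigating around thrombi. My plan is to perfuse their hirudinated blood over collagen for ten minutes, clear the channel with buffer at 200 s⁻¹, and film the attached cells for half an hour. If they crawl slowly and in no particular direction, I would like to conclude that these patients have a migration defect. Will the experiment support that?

It won't, because healthy cells would give me that result too. In flowing hirudinated blood at low shear, healthy neutrophils crawl preferentially upstream and usually stay close to thrombi. The rinse I have planned slows them and removes the upstream preference. Adding rinsed healthy controls wouldn't rescue the design, since they would also lose the behavior I want to compare.

So I need to film while whole blood is still flowing. A rinse takes away blood cells and plasma and lowers shear stress all together, and the cause of the slowing is unclear. I should therefore copy the complete working setup.

I'll coat with fibrillar type I collagen at 0.2 mg/mL for 90 minutes at 37 °C and use hirudin at 525 ATU/mL. The dyes will go straight into the blood, so I can see the cells without clearing the channel. I'll hold the wall shear rate at 100 s⁻¹ until the last frame, for patients and healthy controls alike.

From each track I need speed, angle to the flow and distance to the nearest thrombus. I'll compare the distances with those of random tracks matched in length and speed. Most healthy donors should show clear proximity, but some won't, so its absence in one patient cannot establish a defect.

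What if I turn out to need a rinse? I would first take a few healthy donors, run each one's blood in two channels at the same shear rate, and confirm the upstream bias. At ten minutes I would switch one channel to buffer and the other to more whole blood, then compare speed and direction at matched times. A decline only in buffer means I keep the blood. A decline in both points to elapsed time or the switch itself. If neither declines, I can rinse for that window.

I'm dropping the buffer step and requesting enough blood to keep it flowing through the entire film.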